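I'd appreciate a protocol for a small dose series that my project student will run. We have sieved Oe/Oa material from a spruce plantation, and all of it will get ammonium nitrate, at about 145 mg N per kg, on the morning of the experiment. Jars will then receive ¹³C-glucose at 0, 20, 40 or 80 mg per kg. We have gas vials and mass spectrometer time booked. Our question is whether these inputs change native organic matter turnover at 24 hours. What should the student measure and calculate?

The student can answer this with the standard ¹³CO₂ measurements. I would ask for parallel ¹⁵N pool dilution if you were using heavy glucose doses, since those lower native respiration in spruce organic soil while multiplying gross nitrogen mineralisation, with or without fertiliser. Your series stops at 80 mg per kg, though, and follows a same-day nitrogen addition. In that range, fresh mineral nitrogen eliminates the mineralisation increase at 24 hours, and native respiration hardly shifts. The two fluxes are not pulling against each other.

1. Mix the ammonium nitrate evenly through the whole batch, so that the zero-glucose jars get the same nitrogen as the others.
2. Weigh 10 g of moist soil into each jar, with at least three jars per dose, and hold them at 20 °C.
3. Add 1.0 mL of water or 6.0 atom% ¹³C-glucose solution. Write down that the doses refer to glucose, because the same numbers expressed as carbon would mean 2.5 times as much sugar.
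4. Seal the jars and sample for CO₂ and ¹³C at 0, 4 and 24 hours. Allow for the gas withdrawn at each sampling.
5. Subtract the starting headspace CO₂ and its ¹³C by mass balance, leaving the amount and atom% ¹³C (A) of the gas actually respired.
6. For each amended jar, work out native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
7. Take away the mean output of the zero-glucose jars to get priming, and plot it against dose with confidence intervals.

Tell the student that a nearly flat line is a reasonable outcome and no sign of a failed assay. Spend the booked instrument time on the gas samples, and present the curve as the one-day priming response of freshly fertilised soil to small glucose inputs.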